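# Titering *Anaplasma phagocytophilum* by vacuole counts

## Many vacuoles empty before a next-day count

In synchronously infected RF/6A cells, *A. phagocytophilum* vacuoles begin releasing progeny at about 18 h and continue for many hours. Exocytosis empties primary vacuoles, lowering the count, while released bacteria seed small secondary ones nearby. At 26 h, expect untreated cultures to show about fourfold fewer vacuoles per cell than cultures with release blocked. The shortfall probably varies with fixation time, so do not use it as a correction factor.

Add chloramphenicol at 16 h to keep vacuoles full and prevent reinfection through 26 h.

## A workable single-round titration

1. Disperse the inoculum by brief sonication and use it immediately. In medium at 37°C, free bacteria lose about half their infectivity in an hour. Genome counts stay steady, so qPCR cannot replace titration.
2. Add duplicate twofold dilution series, 100 µL per well, to confluent RF/6A cells in 96-well plates at time zero.
3. Spin at 1,000 × g for 3 min and incubate for 1 h at 37°C with 5% CO₂.
4. Wash twice with warm Hanks solution, add antibiotic-free medium, and continue incubating.
5. **At 16 h, add chloramphenicol to 105 µM (34 µg/mL) and leave it until fixation.** When measuring progeny production, keep it out of the source culture.
6. At 24 h, fix in ice-cold methanol for 10 min. Stain with DAPI and antiserum against the bacterial surface protein P44.
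7. Count double-positive vacuoles in wells with fewer than 50 per 40× field, averaging four fields per dilution. Use dilutions where counts halve at each step.

Vacuoles do not fuse with one another, so count each as one vacuole-forming unit.

Vacuole-forming units/mL = mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in mL.

## Other strains and hosts

These timings hold for strain NCH-1 in RF/6A cells. They are not established for other strains, HL-60 cells or tick cells. For those, first try adding the drug about two hours before infectious progeny appear in the medium. Drug-free counting is appropriate wherever vacuoles are countable and release has not begun.

## Deciding whether to block release

Infect matched wells sparsely. Fix one set at drug addition, and treated and vehicle sets at counting time. If only treated counts match the early count, keep the drug. If all three agree without emptied vacuoles, omit it. If treated wells lose vacuoles or show secondary clusters, check the drug and add it earlier. If you cannot check, use chloramphenicol.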